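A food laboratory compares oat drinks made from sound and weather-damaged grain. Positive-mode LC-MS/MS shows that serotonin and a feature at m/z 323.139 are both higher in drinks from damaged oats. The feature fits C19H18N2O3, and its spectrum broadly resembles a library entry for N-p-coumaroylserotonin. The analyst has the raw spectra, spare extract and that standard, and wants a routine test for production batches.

**1. What is the usual approach, and where does it fail?**

The analyst would tune on the standard and monitor 323.1 → 147.04. This can miss an isomer whose oxygen lies across the amide bond. In beer from Fusarium-infected malt, a cinnamoyl compound can have this mass, a similar spectrum and the same association with serotonin. Evidence from beer is limited, so oats need their own check.

**2. How should the analyst decide what the drink contains?**

Locate the acyl ion in the drink's spectrum and subtract it from the precursor. A fragment at 147.044 means a loss of 176.095, consistent with coumaroyl and serotonin. One at 131.049 means a loss of 192.090, consistent with cinnamoyl and an amine carrying another oxygen. Then add standard to the extract. A second peak with a different acyl ion excludes the library identity.

**3. What follows if the fragment is 131.049?**

Optimize 323.1 → 131.05 on the extract and try 103.05 and 77.04 as qualifiers, retaining 147.04 during development. Verify coelution with the untargeted feature and elevation over sound-oat drink. Report relative responses for a putative oxygenated cinnamoyl-serotonin derivative, since the amine remains unconfirmed.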